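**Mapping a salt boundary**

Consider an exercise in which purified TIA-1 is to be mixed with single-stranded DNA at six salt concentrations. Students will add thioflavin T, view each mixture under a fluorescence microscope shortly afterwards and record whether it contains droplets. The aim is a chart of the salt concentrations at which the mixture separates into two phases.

Images of these condensates mislead when they are used to judge amyloid, because fibrils can form while the droplets look the same. This chart, however, records only whether droplets exist. Fresh droplets already take up thioflavin T, so the dye serves as a simple stain, and the microscope answers the question directly.

Photograph several fields per mixture at the same interval after mixing, using fixed settings that do not saturate the detector. Score droplets as present or absent, and draw the boundary between the neighbouring concentrations at which the score changes.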